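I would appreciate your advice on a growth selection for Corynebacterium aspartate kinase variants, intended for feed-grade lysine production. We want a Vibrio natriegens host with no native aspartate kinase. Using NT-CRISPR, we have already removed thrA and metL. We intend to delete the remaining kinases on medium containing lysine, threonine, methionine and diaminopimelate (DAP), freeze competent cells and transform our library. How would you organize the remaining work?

Build the host around a temporary kinase gene. Losing every aspartate kinase abolishes DAP synthesis, and feeding DAP does not seem to sustain V. natriegens, perhaps because too little enters to build the wall. Richer medium or another editing method is unlikely to change that.

List all the kinases, expecting at least four including ThrA and MetL. Before removing the last, introduce a curable helper that constitutively expresses a working kinase. It must lack your guide targets and homology arms, and its origin and marker must be compatible with the editing and library plasmids.

Make the final deletion while selecting for helper and editor. Verify every locus by outside-arm PCR and sequencing, then cure the editor. Transform the library while the helper is still present, and only then cure the helper. Confirm its loss, since it would let inactive variants grow.

Poor import remains a hypothesis, so attempt the final edit in an empty-vector strain on your supplemented medium too. Deletions appearing only with the helper would implicate rescue rather than editing.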